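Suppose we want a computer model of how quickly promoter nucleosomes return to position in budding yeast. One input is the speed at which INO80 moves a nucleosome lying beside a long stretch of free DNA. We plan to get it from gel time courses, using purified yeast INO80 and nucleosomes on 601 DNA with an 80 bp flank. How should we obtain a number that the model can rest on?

Your first decision is which histones to use. Most people reach for Xenopus, but at 10°C this enzyme moves yeast nucleosomes about fifty times faster, and yeast still wins at 30°C. Feed in the frog rate and your model inherits an INO80 that is too slow. Yeast H2A–H2B and yeast H3 each contribute about sevenfold, and those gains multiply, so you need both. The H4 can stay Xenopus. Assemble with yeast H2A, H2B and H3, slow the reaction enough to catch its rise, and give the model that rate along with its temperature and ATP concentration.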